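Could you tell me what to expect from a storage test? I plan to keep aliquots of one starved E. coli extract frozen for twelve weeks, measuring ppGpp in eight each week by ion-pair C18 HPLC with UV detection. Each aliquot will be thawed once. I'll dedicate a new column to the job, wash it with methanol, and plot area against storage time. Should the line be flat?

Freeze-thaw damage won't produce a trend, since every tube thaws just once. However, your instrument ages in step with your samples. When deposits survive cleaning, a gradual change in the measurement can pass for a change in the material.

Around weeks four to seven you'll reach 30–50 injections, when ppGpp can split, probably through a build-up of divalent metals, although such columns last about 250 runs. Integrating the sharp component and missing the flat one would suggest decay even in a perfectly stable extract.

If the column tolerates pH 8, flush it with 50 mM EDTA, pH 8.0, about every 20–25 injections, with 5% acetonitrile before and after, then re-equilibrate with ion-pair reagent. Check a fresh ppGpp standard's area, width and symmetry initially and every ten injections. Before starting, also test a spiked extract. If a raised baseline prevents reliable integration despite washing, run the storage test by anion exchange.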